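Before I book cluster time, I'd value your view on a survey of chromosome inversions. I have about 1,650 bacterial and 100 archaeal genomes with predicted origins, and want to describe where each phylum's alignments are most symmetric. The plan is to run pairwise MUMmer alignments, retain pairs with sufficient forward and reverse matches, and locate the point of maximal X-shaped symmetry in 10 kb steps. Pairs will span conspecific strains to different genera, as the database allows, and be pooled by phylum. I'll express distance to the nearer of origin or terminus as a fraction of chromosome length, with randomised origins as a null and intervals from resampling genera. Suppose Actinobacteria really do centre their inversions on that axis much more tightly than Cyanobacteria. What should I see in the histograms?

Think of what a chromosome accumulates after two lineages split. Each inversion centred on the replication axis moves genes to the opposite arm while preserving their distance from the origin. Repeated events therefore fill in the same X, until off-axis rearrangements and sequence divergence erase it.

Uneven divergence could matter, since near-identical strains offer few inversions and distant pairs offer little alignment. But your match filter removes much of both extremes, and divergence mainly changes the clarity of the X without moving its centre. To erase a large real difference, the retained Actinobacteria would need to be mostly uninformative pairs, which is unlikely.

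Origin prediction is also less secure in Cyanobacteria, which often have weak GC skew. Misplaced origins would broaden their histogram, possibly exaggerating the contrast, but would not reverse it.

You should see Actinobacteria piled up near zero with a thin tail, and Cyanobacteria spread more broadly, closer to the null. With the terminus opposite the origin, distances run from 0 to 0.25, and randomised origins give a flat distribution averaging 0.125. Your 10 kb steps, about 0.002 of a 5 Mb chromosome, are amply fine. I would book the time.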